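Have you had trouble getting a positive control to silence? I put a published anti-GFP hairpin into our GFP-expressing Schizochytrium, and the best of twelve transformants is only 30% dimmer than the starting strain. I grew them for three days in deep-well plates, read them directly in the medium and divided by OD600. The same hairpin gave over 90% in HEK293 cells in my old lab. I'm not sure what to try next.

A weak positive control is a common snag, and I would suspect the readout first. Yeast extract and peptone fluoresce in the GFP channel, oil content distorts OD600 and stable GFP lingers, so good silencing can look like 30%. Knockdown in Schizochytrium also tends to fade by day three, even with a steady promoter, though that alone is unlikely to explain so large a gap.

Regrow all twelve, keep them growing exponentially for several doublings, then wash and read them in saline or artificial seawater at about 24 h. Read them the same way on day three to check for fading. Include the GFP parent and a strain without GFP, and subtract the latter's signal before calculating knockdown. Flow cytometry is even better because it reveals mixed populations, which need restreaking. Check the best three by RT-qPCR, since low mRNA with high fluorescence points to background or persistent protein.

If mRNA is high even in young cultures, look at the construct. Confirm that the hairpin matches your GFP exactly, as codon optimisation can remove the target site. If you kept a human U6 or H1 promoter, it may not work at all here, so replace it with one proven in your strain. Both are worth checking on the maps today.

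Short hairpins can work well in Schizochytrium, but this one may be processed poorly, so next try another target site or a 300 to 500 bp GFP inverted repeat with a spacer, the latter under a native EF1α or tubulin promoter. If that is expressed but fails too, check your strain for Dicer and Argonaute genes and consider knockouts instead.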